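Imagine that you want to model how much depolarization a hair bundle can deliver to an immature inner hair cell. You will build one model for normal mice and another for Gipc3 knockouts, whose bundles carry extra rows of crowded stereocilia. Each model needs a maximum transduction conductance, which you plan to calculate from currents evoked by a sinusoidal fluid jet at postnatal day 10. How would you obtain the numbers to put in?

A quick measurement would give your two models about the same conductance, and it would shortchange the knockout. Those cells match controls under a sinusoid alone, but push the bundle toward its tallest row with a step, repeat the sinusoid, and you get more current. The best guess is that a safe sinusoid moves the bundle too little to recruit all its usable channels. Why not blow harder? Because the rows can come apart, and then you lose current.

So build each sweep from a burst, the step, and the same burst again, for both genotypes. Three cycles at 40 Hz will do, from a tip 10–15 µm across held 1–3 µm away. Bring up the drive until the peaks flatten, without parting the rows. Try a modest step, then bigger ones until the second response stops increasing, and watch the bundle the whole time. Slip in some pairs that have no step, and bracket the run with a small test stimulus.

Now divide the mean second response by the mean first response, and compare that ratio across genotypes. Keep both currents, and convert each to conductance by dividing by the driving force.

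What you do next depends on your checks. If the rows separated, throw out the later sweeps. If the peaks never flattened, enter that conductance as a lower bound. If a cell gains just as much without the step, you cannot credit the step for its increase. If the small test response fails to return to its starting size, you have altered the cell, so flag it. And if the gain needs the step and the bundle recovers, run your model with both conductances, one for the sinusoid alone and one for what the cell delivers after the step.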